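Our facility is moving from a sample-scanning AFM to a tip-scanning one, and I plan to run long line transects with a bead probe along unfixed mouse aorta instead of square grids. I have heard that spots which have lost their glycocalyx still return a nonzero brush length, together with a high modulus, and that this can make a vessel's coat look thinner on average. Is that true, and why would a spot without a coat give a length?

Yes. Depleted spots fit with short brushes and deep moduli about five times the roughly 1 kPa of covered spots. Including them lowers mean length and raises mean modulus according to their share. The patches are in the tissue, so a transect can cross them just as a grid does.

As for the length, the leading explanation is that the cell gets stiffer as you push deeper, and the model assigns the softer early part of that response to a brush. Some of it could still be real material, sparse or lying flat.

Take a few hundred curves on the new instrument and graph log deep modulus against log length. If they separate into two clusters, incubate a matched piece in hyaluronidase (5 U/ml, 2 h). Membership should swing toward the short, stiff cluster, with both centers roughly preserved. If it doesn't, get a glycocalyx stain before assigning identities.

Once that check passes, try classifying the points, with a two-component Gaussian mixture as one choice. Give the covered percentage along your transects, and quote length for the covered points alone.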